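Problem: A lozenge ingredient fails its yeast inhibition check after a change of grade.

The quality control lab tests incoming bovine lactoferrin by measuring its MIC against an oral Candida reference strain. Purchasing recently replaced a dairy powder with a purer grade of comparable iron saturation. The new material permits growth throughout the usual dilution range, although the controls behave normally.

Likely cause: The earlier powder may have contained potent fragments. Intact protein with equal or greater spare iron capacity can have an MIC around 16 times higher, although the link to fragments remains correlational.

Action: Compare both materials by SDS-PAGE, including 100 μg lanes to expose minor bands. Assay each as received, iron-stripped and iron-loaded, at remeasured protein concentrations up to 1,024 μg/ml. A gap between the stripped samples implicates the source. Do not blame iron alone because loading inactivates the powder, or dismiss fragments because its activity withstands dialysis.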